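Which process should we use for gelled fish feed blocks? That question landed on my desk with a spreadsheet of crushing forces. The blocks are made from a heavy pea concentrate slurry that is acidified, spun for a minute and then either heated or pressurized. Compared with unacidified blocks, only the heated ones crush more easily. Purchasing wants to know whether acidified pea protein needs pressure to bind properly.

I don't want us buying a pressure unit to solve an air problem. Acid can make the slurry a weak gel that keeps its bubbles during a short spin. Heating enlarges them and pressure shrinks them, which could explain the spreadsheet. I'll request cut-face photographs and small-strain storage moduli for every treatment. If acid leaves the heated blocks' modulus unchanged but adds holes, defects are the leading suspect, though still unproven. If it lowers the modulus in blocks without holes, I'll take poor binding seriously.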